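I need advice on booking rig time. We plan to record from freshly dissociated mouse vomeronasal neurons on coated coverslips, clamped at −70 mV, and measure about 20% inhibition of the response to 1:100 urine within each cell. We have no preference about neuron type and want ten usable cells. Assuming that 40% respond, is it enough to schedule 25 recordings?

Your arithmetic treats every responder as usable. In any assay, though, detecting a response takes much less signal than measuring a small reduction in it. A schedule built on hit rate alone can deliver the promised number of samples, with none of them precise enough.

In slices, your stimulus produces about 2–4 pA, and 20% of that is about as large as the noise. Dissociated cells may differ in both amplitude and noise, but I suspect you would finish with ten inconclusive measurements and little time left.

Book a pilot before the main block. In slices, 10 nM 17β-estradiol 3,17-disulfate (E1050) evokes roughly 500 pA in responsive apical neurons, leaving 100 pA of inhibition to measure. That finding is unexplained and thinly supported, and it may not survive dissociation. Apply both stimuli in focal 5 s pulses at −70 mV, and note amplitude, repeatability and how often cells respond.

If E1050 gives stable currents of hundreds of picoamperes, schedule around finding those rarer cells. Even at a 12% response rate, ten would take more than 80 recordings, and at 1% about a thousand. You will also have lost the layers as a guide, so try calcium imaging to pick out E1050 responders before you patch.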